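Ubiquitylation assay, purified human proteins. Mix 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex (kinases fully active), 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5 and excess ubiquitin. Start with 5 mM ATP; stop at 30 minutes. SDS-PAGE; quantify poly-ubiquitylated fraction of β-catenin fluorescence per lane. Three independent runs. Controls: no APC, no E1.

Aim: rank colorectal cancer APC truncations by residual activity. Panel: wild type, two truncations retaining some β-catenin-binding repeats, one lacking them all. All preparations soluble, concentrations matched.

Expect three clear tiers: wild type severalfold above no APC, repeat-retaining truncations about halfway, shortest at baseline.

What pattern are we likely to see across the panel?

The ranking requires that APC limit how much β-catenin is ubiquitylated by 30 minutes. Matched, soluble preparations address unequal input, and the no-E1 lane identifies signal unrelated to ubiquitylation. Measuring a fraction within each lane also removes loading differences.

The larger question is how much the reaction needs APC. AXIN1 binds β-catenin and both kinases itself, and SCF-βTrCP recognises the resulting phosphodegron without APC. APC helps capture scarce substrate, but 1 µM β-catenin should load AXIN1 appreciably unaided. The kinases are fully active, the ligase is neddylated, and ATP and ubiquitin are plentiful, so the no-APC reaction could be substantial.

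Converting all the substrate takes about seven turnovers per AXIN1 complex and ten per ligase, or one every three to four minutes. That is a modest demand, even allowing for multiple phosphorylations and chain building. Once a molecule counts as poly-ubiquitylated, further activity adds nothing to its score. For illustration, first-order rates of 0.06, 0.15 and 0.30 per minute would give 83%, 99% and nearly 100% conversion, hiding a fivefold range. Wild type can only be threefold above baseline if the no-APC reaction converts a third or less, and nothing stated ensures that.

The no-APC control would reveal this compression, but neither it nor three repeats would recover the ranking. A severely impaired truncation could look nearly as active as wild type.

I therefore expect substantial ubiquitylation throughout, with wild type and the repeat-retaining truncations bunched together, and the shortest truncation and no APC similar or modestly lower. Three clear tiers are unlikely, although the rates remain unmeasured. Before running the panel, I recommend a wild-type versus no-APC time course from about one to 30 minutes, then ranking the variants by initial rate within the window where those two separate.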